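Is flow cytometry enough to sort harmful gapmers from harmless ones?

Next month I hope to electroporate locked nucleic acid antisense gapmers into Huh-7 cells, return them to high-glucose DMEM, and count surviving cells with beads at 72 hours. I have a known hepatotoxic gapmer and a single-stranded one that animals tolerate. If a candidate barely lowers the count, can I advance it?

The high-glucose recovery medium catches my eye. With calcium-enhanced delivery to Huh-7, one hepatotoxic gapmer kills markedly fewer cells in glucose than in galactose. Should that extend to electroporation, you could advance harmful candidates.

First plate mock-electroporated cells and both controls, at your usual dose, in matched glucose medium and glucose-free medium with 10 mM galactose. Divide background-corrected 72-hour counts by each medium's mock count. Adjust conditions if mock or tolerated cells suffer. If neither medium shows toxicity, check uptake and wait longer. Choose galactose if the controls separate better there, and otherwise keep glucose.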